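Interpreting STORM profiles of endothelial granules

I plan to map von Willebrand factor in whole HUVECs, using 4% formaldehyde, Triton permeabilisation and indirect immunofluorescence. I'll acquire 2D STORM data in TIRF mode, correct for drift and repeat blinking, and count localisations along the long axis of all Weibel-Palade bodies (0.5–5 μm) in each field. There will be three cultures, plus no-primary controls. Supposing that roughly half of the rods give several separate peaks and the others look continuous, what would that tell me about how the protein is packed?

TIRF excitation decays over roughly 100–200 nm, so localisation counts depend on height as well as accessible epitope. Could tilt create your peaks? A tilted rod would fade towards one end. Several separate peaks would require it to weave repeatedly towards and away from the glass, which is implausible for half of these stiff, tubule-packed granules.

Peaks exceeding counting noise would therefore indicate that antibody-accessible von Willebrand factor lies in discrete domains along many rods, consistent with packing in subunits. Continuous rods could be uniform or contain domains too closely abutted to resolve. Measure peak spacing and plot peak number against rod length: constant spacing would support a repeating unit.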